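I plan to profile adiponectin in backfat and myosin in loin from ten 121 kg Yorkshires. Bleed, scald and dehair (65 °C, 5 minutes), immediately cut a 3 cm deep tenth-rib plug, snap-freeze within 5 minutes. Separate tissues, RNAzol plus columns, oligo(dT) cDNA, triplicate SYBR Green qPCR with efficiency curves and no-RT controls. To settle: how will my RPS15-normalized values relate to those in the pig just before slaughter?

My first concern is the scald, since the fat lies directly under heated skin. With a thermal diffusivity of roughly 0.1 mm² per second, five minutes carries heat about 5 to 6 mm. I'd estimate that the outermost fat briefly reaches the low to mid 50s °C, fat a centimetre down reaches the low to mid 40s, and loin beneath two centimetres or so of backfat barely warms.

Could that, together with the delay, change the ratios? RNA tolerates those temperatures chemically for a few minutes, so substantial loss would require nuclease activity in damaged cells, and only a thin outer layer is at risk. Even losing all the RNA from that layer would mostly reduce yield, because adiponectin and RPS15 would go together. Partial breakage matters more with oligo(dT) priming if the amplicons lie at very different distances from the poly(A) tail, but I expect little breakage this soon. Stress transcripts can respond within minutes, whereas adiponectin, myosin and RPS15 are abundant messages that turn over in hours. A twofold distortion in the roughly 15 minutes between bleeding and freezing would require implausibly fast, selective decay.

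I also wonder whether the plug reaches enough muscle. At 121 kg, skin and backfat could take up 2 to 2.5 cm, leaving a small but sufficient piece of loin. I'd check each plug for red muscle, go deeper in a fatter pig, and trim away skin and fascia while keeping the tissue frozen.

I expect the RPS15-normalized values to closely match those just before slaughter, for both adiponectin in backfat and myosin in loin. Any shift from scalding and delay should be within ordinary qPCR variation, roughly a few tenths of a cycle, so I'd go ahead as planned.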